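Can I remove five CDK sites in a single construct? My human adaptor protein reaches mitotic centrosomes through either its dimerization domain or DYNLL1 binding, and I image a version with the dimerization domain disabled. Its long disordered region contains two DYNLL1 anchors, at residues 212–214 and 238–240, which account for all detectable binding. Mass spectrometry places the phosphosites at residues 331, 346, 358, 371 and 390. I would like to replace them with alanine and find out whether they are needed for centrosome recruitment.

Go ahead and change all five to alanine together. Extra constructs become necessary when a substitution falls in the strand that DYNLL1 holds, which includes about five residues upstream of the anchor. Such changes can weaken binding directly, accumulate across motifs and mimic a need for phosphorylation. Your nearest site is about ninety residues beyond the second anchor, so none is close to either bound strand.

Compare the five-site mutant with its parent in the dimerization-defective background. Match expression and mitotic stage, identify centrosomes with an independent marker, and measure centrosomal intensity relative to cytoplasm in several independent experiments. Deplete the endogenous adaptor if it could recruit your tagged copy, and use constructs that resist the depletion.

If recruitment is normal, those five sites are dispensable for this readout. If it falls, split the cluster to find the responsible sites and follow up with brief kinase inhibition, checking that the cells remain in mitosis. There is no reason to hold any of these sites back on account of DYNLL1.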